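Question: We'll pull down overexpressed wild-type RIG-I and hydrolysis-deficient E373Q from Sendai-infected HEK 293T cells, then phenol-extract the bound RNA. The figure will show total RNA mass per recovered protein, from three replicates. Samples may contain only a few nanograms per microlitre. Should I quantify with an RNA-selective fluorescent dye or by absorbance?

Best answer: A binder that cannot release wrong partners may lose its rare target to common ones, since they share its capacity. Host RNA probably displaces viral RNA on E373Q in this way, and its cargo is essentially non-stimulatory, far weaker than dilution would predict.

That misleads anyone who takes yield as a measure of viral ligand. Your figure, though, reports total mass, to which host RNA contributes just as legitimately. The swap may well occur without making your answer wrong.

Use the dye, because absorbance is unreliable at those concentrations and residual phenol inflates it. Read the samples against RNA standards and divide by recovered protein as planned.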